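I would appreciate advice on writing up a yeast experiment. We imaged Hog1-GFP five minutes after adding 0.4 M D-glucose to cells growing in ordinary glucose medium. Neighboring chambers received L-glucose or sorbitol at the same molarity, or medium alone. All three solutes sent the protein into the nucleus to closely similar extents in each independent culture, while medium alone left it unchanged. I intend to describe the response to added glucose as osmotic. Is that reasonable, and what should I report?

Yes, that reading is sound. It would be premature if it rested only on agreement between the two glucoses, because the L form shares the chemistry of the D form and can mimic it for reasons unrelated to water loss. Your sorbitol chambers answer that concern. A nonreducing solute gave the whole response at the same molarity, leaving no apparent excess to attribute to glucose itself. Rapid nuclear entry is also how Hog1 normally responds to osmotic stress.

Go ahead with the ordinary analysis. Calculate the background-corrected ratio of nuclear to cytoplasmic fluorescence for each cell, and average it by condition within each culture. Plot those culture means for all four treatments. Report each solute's difference from medium alone, followed by each glucose's difference from sorbitol, all with confidence intervals. The latter intervals show how large an additional glucose effect could have gone unnoticed.

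You can then write that nuclear accumulation at this dose and time is consistent with increased osmolarity. That claim needs no further control.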